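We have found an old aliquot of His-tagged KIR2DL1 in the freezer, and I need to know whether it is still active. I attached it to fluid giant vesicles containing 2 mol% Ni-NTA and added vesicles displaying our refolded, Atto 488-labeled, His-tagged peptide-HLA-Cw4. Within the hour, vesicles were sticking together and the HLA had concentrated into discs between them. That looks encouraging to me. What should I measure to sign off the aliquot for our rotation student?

You could see those discs even if the KIR were completely inactive. Labeled, refolded class I molecules can link vesicles to one another, and having no known homophilic partner does not make your HLA inert.

Before approving anything, leave out the KIR vesicles and image this HLA batch with the loading and timing unchanged. Check KIR alone as well. CD58 by itself will show you a negative result, and a CD2/CD58 vesicle mixture a positive one.

Measure the mean signal in each disc and on the free surface of both partners, subtracting background throughout. Enrichment is disc / (first surface + second surface). Expect about 1 for a fluorescent lipid, and more for HLA if it binds itself. Compare means from at least three vesicle preparations.

Now remake the mixture with a far-red lipid marking the KIR vesicles. Sign off the aliquot only if HLA reproducibly concentrates against those marked partners and does not against marked, uncoated ones. Discs between two HLA vesicles say nothing about KIR activity, though they are no reason in themselves to discard the HLA.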